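A membrane scientist would naturally assume that keeping a freshly coated filter wet protects it. Yet layers of molybdenum disulfide that have never been dried can float off in water, probably because their contact with the support is too loose. The filter then leaks, as though its coating had decomposed.

Microbiologists may likewise assume that gentle flow is harmless when timing the rupture of bulges on antibiotic-treated bacteria. Flow detaches some bulges, which stop growing and persist, probably lengthening the measured lifetimes. In each case, an unnoticed separation changes what is being measured.

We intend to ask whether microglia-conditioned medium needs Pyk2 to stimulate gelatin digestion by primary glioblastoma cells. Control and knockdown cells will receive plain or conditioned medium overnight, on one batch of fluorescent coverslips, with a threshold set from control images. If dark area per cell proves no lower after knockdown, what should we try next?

This plan also assumes that attachment survives every treatment. The gelatin is the loose coating, and cell traction supplies the disturbance. Detached patches would inflate the knockdown values, making Pyk2 seem unnecessary. The nearest equivalent of a flow-only control is a repeat with the metalloprotease inhibitor GM6001, which should suppress digestion while leaving tears.

Return to the raw images before trying another knockdown reagent. Loss of Pyk2 can make these cells tear an otherwise adequate coating, probably by increasing tension. Conditioned medium may lessen the tearing, so inspect all four groups. Blindly outline clean-edged holes adjoining bright wrinkles, and exclude both from the background and degradation mask. Then apply one threshold, take area and nuclei from the same regions, and tabulate torn area and excluded cells for each group.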